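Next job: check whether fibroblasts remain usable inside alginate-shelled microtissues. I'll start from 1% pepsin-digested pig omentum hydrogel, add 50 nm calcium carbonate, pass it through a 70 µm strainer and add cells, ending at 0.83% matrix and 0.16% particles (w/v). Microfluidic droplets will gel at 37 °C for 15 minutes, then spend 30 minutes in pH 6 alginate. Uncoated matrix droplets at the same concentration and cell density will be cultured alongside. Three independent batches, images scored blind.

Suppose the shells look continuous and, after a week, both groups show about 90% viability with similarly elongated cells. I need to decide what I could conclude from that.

The obvious reading is that fibroblasts tolerate the coating process and a week inside the shell. Viability of about 90% in both groups suggests no substantial lasting harm from the pH 6 step or from restricted nutrient exchange. Elongation adds something, because fibroblasts must attach to the matrix and pull on it to spread.

What could undo that is the calcium carbonate changing the gel itself. If it thickened the precursor or stiffened the set matrix appreciably, droplets might form differently, and cell shape would reflect altered mechanics as well as the shell. The amount is very small, though. At 1.6 mg/mL and a density of about 2.7 g/mL, the particles occupy roughly 0.06% of the volume. As a simple filler, that would change viscosity or stiffness by well under 1%. A large effect would require them to bridge the matrix fibres strongly or disrupt their assembly, and I have little reason to expect either with about five times as much matrix as mineral by mass. The strainer removes large clumps that might obstruct the channels, and the acidic bath dissolves at least some of the mineral to crosslink the alginate, leaving less during culture. Continuous shells around cores in which cells spread just as they do in the controls would also fit poorly with any serious disturbance of the gel.

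Matrix concentration and cell density are matched, scoring is blind, and three batches cover preparation variability, so I'll report viability and elongation by batch. Usable here means alive, attached and spreading, since those are the things I'm measuring.

The obvious reading holds. I could conclude that the method makes continuously shelled microtissues in which fibroblasts stay viable and spread for a week, about as well as in uncoated matrix, and I can take them forward.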